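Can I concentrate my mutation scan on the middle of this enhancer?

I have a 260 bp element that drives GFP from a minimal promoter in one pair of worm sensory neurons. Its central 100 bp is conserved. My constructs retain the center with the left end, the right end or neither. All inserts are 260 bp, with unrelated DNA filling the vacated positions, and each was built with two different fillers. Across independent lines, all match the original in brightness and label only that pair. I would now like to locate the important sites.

Best answer: Most people would start with a block scan of the conserved center, and that is the right choice here.

The time to hesitate is when the only evidence against the ends comes from cutting them off. Deletion changes spacing and junctions, and it can disturb the balance between activation and repression. A center that works alone can therefore be silent between substituted ends. Dimmer or broader expression after trimming makes this a particular concern.

Your inserts, however, all stayed at 260 bp. You have already replaced the ends singly and together, with two different sequences, and kept both strength and specificity. You can go ahead as follows.

1. Take the native 260 bp element as the parent, keeping the same promoter, vector and orientation so that the results remain comparable.
2. Divide the center into ten blocks of 10 bp. Substitute one block per construct without changing the length, and sequence each insert.
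3. Make several independent lines per construct with a transformation marker, so that you can recognize transgenic animals even when GFP is absent.
4. Image them alongside the parent at the same stage and exposure. Record how often and how brightly the target pair is labeled, and score other cell groups separately.
5. Treat blocks whose mutation reduces expression as candidate activating sites. Those whose mutation raises or spreads it are candidate repressing sites.
6. Confirm each informative block with a second replacement sequence, since any one replacement could create a binding site.

When you write this up, say that the ends tolerated replacement in this reporter, and name the central blocks that did not. Whether the endogenous gene has the same requirements would need a separate experiment.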